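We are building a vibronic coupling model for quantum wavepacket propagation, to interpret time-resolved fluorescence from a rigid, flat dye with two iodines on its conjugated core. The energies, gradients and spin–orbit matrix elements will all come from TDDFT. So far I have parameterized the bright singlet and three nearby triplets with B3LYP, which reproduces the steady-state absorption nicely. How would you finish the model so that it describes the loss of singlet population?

Add the high iodine lone-pair (nπ*) states, and choose your functional by their energies. Your low ππ* states scarcely couple to one another, whereas these partners couple to them by hundreds of cm⁻¹. B3LYP can place such charge-transfer states over 1 eV too low, exaggerating mixing, which follows (coupling/gap)². Extend an ADC(2) reference through the nπ* and C–I σ* states, match by orbital character, and reject functionals that badly underestimate either group. Try M06-2X or BHLYP, tolerating a high S1. The effect on decay times is untested, so compare two parameterizations.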